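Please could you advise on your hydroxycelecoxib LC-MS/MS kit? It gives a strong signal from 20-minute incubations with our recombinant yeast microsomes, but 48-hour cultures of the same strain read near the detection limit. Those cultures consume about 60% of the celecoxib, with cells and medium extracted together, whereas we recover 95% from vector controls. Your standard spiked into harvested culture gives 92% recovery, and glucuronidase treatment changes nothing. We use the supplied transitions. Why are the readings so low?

The likeliest explanation is that your cultures make hydroxycelecoxib and then oxidise it to carboxycelecoxib, which the hydroxycelecoxib transitions will not detect. In humans, cytosolic alcohol and aldehyde dehydrogenases do this. Intact yeast has comparable enzymes that washed microsomes largely lack, and the P450 itself may contribute over 48 hours. Your controls argue against poor extraction, ion suppression and glucuronidation, but a spike at harvest does not test survival during culture.

We suggest the following, in order:

1. Reinject your extracts and look for carboxycelecoxib, 14 Da above hydroxycelecoxib. In negative mode, start with m/z 410 to 366 and confirm against an authentic standard. Check for the intermediate aldehyde at m/z 394 too. If you use solvent partitioning, re-extract retained culture at about pH 3, since the acid may otherwise stay in the aqueous phase.

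2. Sample a fresh culture at 0, 0.5, 1, 2, 4, 8, 24 and 48 hours, quenching immediately in cold acetonitrile. Hydroxycelecoxib should rise and fall as the acid accumulates, although it may stay low if the second step is fast.

3. Feed hydroxycelecoxib to live vector control and expressing cultures, with a cell-free medium control. Loss in both cultures implicates host enzymes, faster loss in the expressing strain implicates the P450, and loss in medium alone indicates instability.

4. If the acid does not account for the missing celecoxib, compare expressing and vector cultures by full-scan LC-MS, ideally at high resolution. Look for other oxidation products and conjugates that glucuronidase could miss, such as a hexoside 162 Da above hydroxycelecoxib.

If the acid is confirmed, measure total P450 activity as the molar sum of both metabolites, calibrating each separately because their responses differ. If you want hydroxycelecoxib itself, harvest at the peak of the time course or use microsomes with an NADPH-regenerating system.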